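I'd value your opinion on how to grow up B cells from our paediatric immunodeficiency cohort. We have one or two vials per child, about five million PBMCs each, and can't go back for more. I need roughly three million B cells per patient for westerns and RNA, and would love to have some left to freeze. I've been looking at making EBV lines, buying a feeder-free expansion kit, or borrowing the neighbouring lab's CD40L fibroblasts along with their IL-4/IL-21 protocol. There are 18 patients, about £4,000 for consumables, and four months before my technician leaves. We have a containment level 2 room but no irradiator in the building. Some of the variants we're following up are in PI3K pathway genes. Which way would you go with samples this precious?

I'd use the CD40L fibroblasts with IL-21, adding IL-4 only if it helps in a pilot. They should fit your budget, take about two weeks per batch and come with help next door. EBV is a poor first choice because LMP1 and LMP2A activate PI3K signalling and could mask your phenotypes.

You can manage without an irradiator. Treat the feeders with mitomycin C, typically 10 µg/ml for two to three hours, and wash thoroughly, or have a batch irradiated elsewhere. Test for mycoplasma, confirm arrest and freeze enough for the whole study.

Spend the first three weeks rehearsing with healthy donor cells at matching numbers. Alongside IL-21, even 1 ng/ml IL-4 can reduce viability and yield, especially on feeders with high CD40L expression. This may not hold for every feeder line, so compare live counts at harvest with and without your neighbours' IL-4 dose in two or three donors, then fix one recipe for the cohort. A vial might yield 100,000 to 400,000 B cells, so five million requires roughly 12- to 50-fold expansion. That is realistic for healthy cells, but patients may have fewer B cells or respond poorly, so check their clinical CD19 counts first.

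Thaw one vial per child with DNase, in batches of four or five alongside a control, ideally age-matched. Isolate B cells with CD19 beads and freeze the remaining cells, which are valuable for T cell work and DNA. Follow your neighbours' IL-21 dose, or start with 10 to 50 ng/ml, moving onto fresh feeders every three or four days. Freeze a backup around day 7 and harvest by days 10 to 14, watching CD38 and CD20 because IL-21 drives plasmablast differentiation.

Remove the feeders before lysis, as they will contaminate both protein and RNA. CD40L and cytokines also stimulate PI3K, so for phospho-AKT or phospho-S6, rest the cells without them for a few hours, then compare with and without BCR stimulation.

The kit is better if feeder carryover spoils your pilot, but price it for all 18 first. I'd keep EBV for poor growers or a renewable stock, infecting a spare portion of the early culture by month two, since lines take four to eight weeks. Leave any second vials frozen until you know who needs them.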